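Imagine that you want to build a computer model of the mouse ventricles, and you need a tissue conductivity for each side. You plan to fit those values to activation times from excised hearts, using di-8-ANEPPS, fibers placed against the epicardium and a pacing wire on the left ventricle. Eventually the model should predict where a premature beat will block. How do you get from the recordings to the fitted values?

Fit straight to half-amplitude times, and you may give your model slow tissue that the heart never had. Right ventricular upstrokes often finish with a second, slower phase, and those sites read roughly 2 ms late. Your fit will absorb that as low conductivity.

So look at the upstrokes first and flag the two-phase ones. Retime everything at the Savitzky–Golay derivative peak, which cuts the error about in half, and fit both versions. Where flagged sites lag by 1–3 ms, lower the conductivity only once electrodes confirm the lag.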